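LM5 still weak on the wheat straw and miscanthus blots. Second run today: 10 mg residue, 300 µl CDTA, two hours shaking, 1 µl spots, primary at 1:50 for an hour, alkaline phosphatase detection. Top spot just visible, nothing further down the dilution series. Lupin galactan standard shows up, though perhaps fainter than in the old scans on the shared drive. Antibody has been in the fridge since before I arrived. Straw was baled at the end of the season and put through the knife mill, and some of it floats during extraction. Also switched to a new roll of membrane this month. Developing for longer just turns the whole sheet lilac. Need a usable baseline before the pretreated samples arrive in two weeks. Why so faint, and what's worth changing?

Most likely there is very little galactan in those extracts. Mature grass walls are pectin-poor, and CDTA may leave most of their galactan in the pellet until alkali releases it.

Ball mill the residue to a fine powder and wet it with a little ethanol to stop it floating. Follow CDTA with 4 M KOH containing 0.1% sodium borohydride, neutralise, and spot both fractions, layering three 1 µl applications with drying between. Use LM5 on both, since the split varies with species, at 1:10 overnight at 4 °C, with normal development.

First, spot the lupin standard on both membranes with current and borrowed LM5, leaving time to reorder. Include Arabidopsis stem as an extraction control. If controls are strong and straw stays faint in both fractions, that is your baseline, and LM11 for xylan will track pretreatment better.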